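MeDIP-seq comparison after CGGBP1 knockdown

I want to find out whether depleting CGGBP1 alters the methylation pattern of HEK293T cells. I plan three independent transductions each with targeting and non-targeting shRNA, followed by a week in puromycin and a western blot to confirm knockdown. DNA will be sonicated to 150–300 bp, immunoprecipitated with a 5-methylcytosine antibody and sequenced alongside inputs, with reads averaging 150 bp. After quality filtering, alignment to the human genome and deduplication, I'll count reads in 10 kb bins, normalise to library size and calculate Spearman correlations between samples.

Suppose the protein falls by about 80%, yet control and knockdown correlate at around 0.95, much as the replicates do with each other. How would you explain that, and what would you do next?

I'll start with what the cells experience. CGGBP1 declines over the first few days while they recover from transduction and grow under puromycin. Passive methylation loss requires replication, so cells that slow down after depletion could retain much of their old pattern. Still, HEK293T cells normally divide about daily, and even a few divisions should allow some change. Unless they arrested early, with the 80% depletion confirmed at harvest I doubt that timing is the main explanation.

What worries me more is the bin width. A DNA-binding protein might alter methylation over a few hundred bases, whereas each 10 kb bin pools around forty fragment lengths. If a 250 bp patch carrying an average share of signal doubles, its bin rises by only about 2.5%, and nearby gains and losses cancel. Meanwhile, bins differ enormously in CpG density, mappability and copy number, all shared between conditions. Those differences could easily hold the correlation at 0.95 despite thousands of local changes.

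I also wouldn't see a uniform global shift, because library-size normalisation removes it and ranks ignore it.

So I read this as a preserved broad landscape, with the local question unanswered. I would recount the existing reads in windows from 10 kb down to about 200–500 bp, asking whether between-condition agreement falls below replicate agreement, since counting noise lowers both. Then I would test for differential windows with a replicate-based count model, checking inputs and examining CGGBP1 binding sites and repeats. I would confirm candidates by targeted bisulfite sequencing and measure total 5-methylcytosine by mass spectrometry before concluding that methylation is unchanged.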